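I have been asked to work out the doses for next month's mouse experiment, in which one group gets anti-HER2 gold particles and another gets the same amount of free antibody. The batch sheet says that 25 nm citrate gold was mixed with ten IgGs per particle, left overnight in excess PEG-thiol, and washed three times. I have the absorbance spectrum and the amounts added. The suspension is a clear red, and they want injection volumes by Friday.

The matching dose depends on how much antibody is still on the gold, and nobody has measured that. I cannot use ten per particle. This IgG was only adsorbed, and a night in excess thiol followed by washing can leave none detectable, even though it went on first with room to spare. The thiol probably pushes it off. Labs differ on this, so I need to test our batch.

I will count particles by absorbance, strip an aliquot with DTT, heat it in SDS at 95 °C for 15 minutes, and pellet the gold. A fluorescently stained gel of the supernatant, with plain and PEGylated standards, gives the protein mass. An empty lane means less than my faintest visible standard.

I should also schedule a remake. That means reacting the IgG overnight at 4 °C and pH 8.6 with 2.5 equivalents of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate before it meets the gold. With that sulfur anchor, roughly half should survive backfilling. Each injection volume will then be the desired antibody mass divided by the measured bound antibody per milliliter.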